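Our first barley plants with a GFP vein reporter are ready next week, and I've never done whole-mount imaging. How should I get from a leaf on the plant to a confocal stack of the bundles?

I'd fix small pieces and clear them in ClearSee, which generally preserves GFP. Allow two to three weeks, and look at a fresh hand section on the first day so you know the reporter is on. Take a non-transgenic leaf through everything alongside.

Choose a young, just expanded leaf and cut pieces about 2 to 3 mm by 5 mm straight into fresh 4% paraformaldehyde in PBS with 0.05% Triton X-100, working in a hood. Apply vacuum for 10 minutes two or three times, releasing gently, until they sink. This is the step that matters most, as waxy barley leaves trap air. Fix for one to two hours in total, then wash three times in PBS. Avoid glutaraldehyde, which fluoresces, and alcohol, which can quench GFP.

ClearSee is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v in water. Weigh the deoxycholate in the hood. Rock the pieces in a few millilitres at room temperature in the dark, changing it every two days until they're colourless. If they brown, add fresh 50 mM sodium sulfite. For cell outlines, stain with 0.1% Calcofluor White in ClearSee for an hour, then wash for at least 30 minutes.

Mount in ClearSee under a number 1.5 coverslip with a spacer, and seal with vacuum grease, because it crystallises as it dries. Use a 20x to 25x objective with a long working distance, ideally glycerol or multi-immersion. Excite GFP at 488 nm and collect 500 to 540 nm, with Calcofluor scanned separately at 405 nm. Start with a pinhole of 1 Airy unit, 1024 pixels square and 1 to 2 µm steps. Begin on small veins, which have less fibre over them, and check the control, since lignified walls glow green too.

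If the fresh section was bright but transparent pieces are dim, they may be underfixed despite sinking. Try scraping the wet upper surface with a razor and fixing for three hours under vacuum. That helps mClover3 in rice but may not carry over, so test a few pieces first.

If the large bundles stay murky, or you mainly need cell identity, 80 to 100 µm vibratome cross sections in 5% agarose are better.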